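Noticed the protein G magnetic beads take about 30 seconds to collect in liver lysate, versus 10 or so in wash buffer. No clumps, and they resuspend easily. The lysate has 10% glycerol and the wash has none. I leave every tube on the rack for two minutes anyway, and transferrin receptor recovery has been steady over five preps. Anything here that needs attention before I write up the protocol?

No, nothing needs attention. Glycerol and concentrated liver protein make the lysate more viscous than wash buffer, so the beads move more slowly. Easy resuspension and steady recovery over five preps show that they are behaving properly.

Write it up as it stands, specifying two minutes on the rack and noting that collection takes about 30 seconds in lysate and 10 in wash buffer, so the next person expects the difference.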